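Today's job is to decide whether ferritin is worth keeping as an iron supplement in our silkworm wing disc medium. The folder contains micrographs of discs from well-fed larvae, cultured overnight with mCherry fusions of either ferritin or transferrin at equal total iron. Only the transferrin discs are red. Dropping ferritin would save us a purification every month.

Such pictures can arise even when both supplements deliver iron. Tags divided by iron atoms gives about one for transferrin but perhaps one thousandth for ferritin. The mCherry could also hinder entry.

I will therefore judge the supplement by recovery from starvation. I need iron-depleted discs, checked for normal endocytosis, in medium without transferrin. They will receive untagged loaded ferritin, iron-free ferritin, equivalent iron salt, or nothing. If loaded ferritin best restores activity of the iron-dependent enzyme aconitase, I have indirect evidence that it feeds the discs and a reason to keep it.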